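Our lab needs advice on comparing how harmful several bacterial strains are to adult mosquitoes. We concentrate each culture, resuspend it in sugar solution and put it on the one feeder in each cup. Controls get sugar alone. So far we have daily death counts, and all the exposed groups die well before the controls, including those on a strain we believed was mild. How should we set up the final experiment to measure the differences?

A quick reading could overstate the harm done by your mild strain and understate its distance from the others. Your exposed mosquitoes have no clean drink, whereas the controls get water from their sugar. This can cost a few days with an aggressive strain and more than a week with a mild one, even if the ranking holds. The evidence for those sizes is narrow, so measure them in your colony.

Fit all cups in the main experiment, controls included, with a second feeder of sterile water, beyond wicking distance from the first. Change it daily, and give exposed groups no clean sugar. From the same cohort, set up a no-water counterpart for every treatment.

Because water could reduce bacterial intake, plate about six guts per group from spare cups on selective agar at 24 to 48 hours, and again later. For each treatment, subtract median survival without water from that with water. Test the strain-by-water interaction, allowing for cup and cohort, and present the conditions separately. Longer life at similar gut loads suggests water stress, while lower loads leave reduced exposure or clearance as possible explanations.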